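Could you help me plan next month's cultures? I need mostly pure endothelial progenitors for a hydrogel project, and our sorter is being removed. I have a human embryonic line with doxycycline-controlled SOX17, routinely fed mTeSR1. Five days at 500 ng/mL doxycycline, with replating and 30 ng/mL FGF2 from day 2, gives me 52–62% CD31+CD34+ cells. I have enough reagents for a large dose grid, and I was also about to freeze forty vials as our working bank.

Most people would start with that grid, pushing doxycycline and FGF2 upward. I would postpone both it and the bank. Your doxycycline is within the working range, and your FGF2 is already on the plateau. The larger opportunity lies in how you feed the stem cells beforehand: several passages in E8 may lift purity from your present level to around 90%.

**Adapt the cells first.** Thaw a vial with Y-27632 overnight and let it recover in mTeSR1. Divide the culture, leave half as it is, and take the other half through three passages in E8. Three is a sensible guess, since the shortest effective adaptation has not been defined.

**Convert both halves together.** On day 0, feed Advanced DMEM/F12 supplemented with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline, and keep your five-day exposure. On day 2, dissociate the cells and plate them at a lower density. From then to harvest, include FGF2 at 25–50 ng/mL; your 30 is fine. Set aside wells that omit doxycycline and wells that omit FGF2.

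**Compare them on the same days.** Stain for CD31 with CD34, and for VE-cadherin, on days 5 through 8. Base the harvest on the double-positive fraction, because cells lacking CD31 can still display the other markers.

**Bank the better culture.** If E8 improves purity, freeze your forty vials from the adapted cells. You need this check because the benefit is documented for only one line in one laboratory and may vary with line and timing. The absence of albumin from E8 might explain it, but that is unproven.

**Confirm function.** Test tube formation, acetylated LDL uptake and the ICAM1 response to TNF-α. For further growth, move to EGM-2 plus SB431542, where losing CD34 while retaining CD31 and VE-cadherin is normal. Whether the cells make perfusable vessels in your gel will need its own test.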